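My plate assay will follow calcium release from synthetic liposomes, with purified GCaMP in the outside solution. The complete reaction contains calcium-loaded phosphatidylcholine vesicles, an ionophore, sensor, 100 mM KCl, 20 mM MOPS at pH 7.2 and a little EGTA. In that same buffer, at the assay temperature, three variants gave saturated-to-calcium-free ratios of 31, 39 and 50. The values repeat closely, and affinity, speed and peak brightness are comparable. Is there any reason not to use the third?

Your sensor will work in the same magnesium-free solution in which you characterized it. That makes the measured ratios the relevant ones, and the third variant is the sensible choice.

Such rankings become unreliable when a sensor moves from a simple buffer into cytosol or another solution with millimolar Mg²⁺. There, magnesium can bind calmodulin and increase the calcium-free signal to an extent that differs between mutants. Nothing in your reaction supplies it, so adding it to the comparison would describe conditions your assay never encounters.

Go ahead with an ordinary calibration. Prepare known free calcium concentrations in assay buffer with the working amount of sensor and empty vesicles, and subtract a blank without sensor. Fit the curve, then adjust the quantity of loaded vesicles so that release stays within its responsive region. Remember that EGTA and the sensor both bind some of the released calcium.

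Include wells without ionophore to measure leakage, and add excess calcium at the end to establish maximum fluorescence. If traces reach that maximum during release, use fewer vesicles before extracting rates.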